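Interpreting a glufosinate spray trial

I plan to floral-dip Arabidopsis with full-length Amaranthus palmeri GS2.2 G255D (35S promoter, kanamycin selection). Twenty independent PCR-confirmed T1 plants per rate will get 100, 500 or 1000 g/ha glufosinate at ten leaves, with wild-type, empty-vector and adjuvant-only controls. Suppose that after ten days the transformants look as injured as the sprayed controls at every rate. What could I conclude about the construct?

Spraying primary Arabidopsis transformants is a method established with bar and pat, whose products detoxify glufosinate. It relies on a dominant trait that works in a hemizygous plant across a wide range of expression. An altered glutamine synthetase has more to do, since it must reach the chloroplast, assemble and sustain photorespiratory ammonia assimilation while the native enzyme is inhibited.

The first question is whether this construct has a fair chance to do so. The full-length sequence includes its transit peptide, and these generally work across flowering plants. An insensitive enzyme should also act dominantly, although mixing with native subunits could weaken it. PCR does not establish expression, and some T1 plants will be silenced, but it is unlikely that all twenty independent 35S insertions at each rate would be. Kanamycin selection contributes no glufosinate tolerance, and the empty-vector plants account for selection stress.

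The second question is whether the doses could conceal protection. Arabidopsis is sensitive, so a slight shift could be missed if even 100 g/ha kills the controls. However, that rate is well below typical field use, and practically useful resistance should show there.

Provided the adjuvant-only plants stay healthy, the reasonable conclusion is that the construct confers no appreciable glufosinate resistance in Arabidopsis at 100–1000 g/ha. The trial would not say why, since a sensitive enzyme, an insensitive but catalytically poor one, and low protein accumulation would look alike. Separating those would take protein and enzyme measurements, and the mutation's role in Amaranthus itself would remain a separate question.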